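How can a conspicuous difference vanish from an accurate measurement? Geneticists seeking markers for a female-specific chromosome often compare the amount of each DNA repeat in females and males. Yet a repeat heavily enriched on that chromosome can give a ratio near one, because both sexes carry many copies elsewhere. A large shared background flattens a local difference.

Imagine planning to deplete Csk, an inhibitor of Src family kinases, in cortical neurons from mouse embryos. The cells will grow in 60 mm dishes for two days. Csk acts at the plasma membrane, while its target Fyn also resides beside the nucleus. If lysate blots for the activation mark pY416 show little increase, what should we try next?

The membrane is our chromosome of interest, and internal kinase probably supplies the copies elsewhere. Activation near the surface can thus be real while the lysate suggests that Csk hardly matters. Immunoprecipitating Src and Fyn would merely collect both pools again.

Try recovering the kinases through the surface proteins that they associate with. Tag intact cells with membrane-impermeable sulfo-NHS-biotin, using 0.5 mg/mL for half an hour at 4°C. Quench with glycine, then lyse in 1% Triton X-100 with phosphatase inhibitors. SDS would break the associations on which recovery depends. Keep some input, pull down the rest with streptavidin, and blot both for pY416. Look for a higher pull-down-to-input ratio than in paired scrambled controls, with the input itself holding steady.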